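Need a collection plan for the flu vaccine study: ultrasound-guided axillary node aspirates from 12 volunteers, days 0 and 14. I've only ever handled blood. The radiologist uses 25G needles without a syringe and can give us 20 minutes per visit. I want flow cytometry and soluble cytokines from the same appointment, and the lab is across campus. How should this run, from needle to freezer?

Rinse each needle into a small, fixed volume, then spin it so the same passes give you supernatant for cytokines and cells for flow. Unlike blood, each pass yields only microliters, so dilution is your main enemy.

Sample the vaccinated side, saving images to find the same node on day 14. Four passes should fit the slot with tubes prelabeled and chilled. After each, attach a syringe and gently flush the needle into its own low-bind tube with 100 µL cold PBS. Rinse again with 1 mL RPMI containing 10% FBS into a separate cell tube. Note bloody passes but keep them, and draw paired blood beforehand. To control for blood carryover, fill an identical needle with finger-prick blood and process it the same way.

Carry everything on wet ice, aiming to spin within an hour. If that's unrealistic, borrow a clinic centrifuge. Spin the PBS washes separately at 400 g for 5 minutes at 4°C. Transfer each supernatant, clarify at 10,000 g for 5 minutes, and freeze single-use aliquots at -80°C, labeled by pass. Plan to assay the second pass at both visits, since without suction the first can give less protein and more variable profiles. That's uncertain for 25G needles and vaccinated axillary nodes, so compare both passes in a few volunteers first.

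Combine the cell pellets with the RPMI rinses, lyse red cells if needed, count, and stain that day. If you must batch, freeze slowly in FBS with 10% DMSO and store in liquid nitrogen, accepting some loss.

Rehearse the whole route first, and expect the lowest yields on day 0, when nodes are small. Assay each volunteer's two visits on the same cytokine plate.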